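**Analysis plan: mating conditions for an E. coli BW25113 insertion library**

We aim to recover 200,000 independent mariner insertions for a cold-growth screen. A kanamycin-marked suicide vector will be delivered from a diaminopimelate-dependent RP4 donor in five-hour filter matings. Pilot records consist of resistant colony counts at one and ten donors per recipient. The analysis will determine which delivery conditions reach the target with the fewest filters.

The primary outcome will be edited cells per filter, because the edited fraction conceals recipient death. Our vector lacks entry exclusion, so surplus donors may kill recipients through repeated mating. We will therefore compare it with a derivative expressing RP4 trbK from within the transposon, in triplicate at both ratios with fixed recipient input. Survival will be calculated as viable recipients divided by those on donor-free filters. A decline at 10:1 that trbK reverses will be interpreted as lethal zygosis. The highest-yielding combination will proceed, subject to confirmation by unique insertion counts.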